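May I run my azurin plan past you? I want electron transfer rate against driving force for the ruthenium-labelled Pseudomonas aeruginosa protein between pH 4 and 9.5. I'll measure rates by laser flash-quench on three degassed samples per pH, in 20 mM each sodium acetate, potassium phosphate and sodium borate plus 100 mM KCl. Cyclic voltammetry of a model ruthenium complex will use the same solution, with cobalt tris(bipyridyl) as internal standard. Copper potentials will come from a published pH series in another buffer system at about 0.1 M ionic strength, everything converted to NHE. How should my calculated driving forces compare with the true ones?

The driving force is the Ru(III/II) potential minus the Cu(II/I) potential, roughly 1.0 V minus 0.3 V, so I need to ask how far either borrowed value could be from that in the labelled protein.

I'll take the buffer mismatch first. Your mixture has an ionic strength of roughly 0.15–0.2 M, against 0.1 M for the copper series. Both already screen surface charges substantially, azurin carries little net charge, and its copper is shielded from buffer ligands. I would expect a shift of roughly 10 mV or less. The cobalt couple is essentially independent of pH, and ion pairing should add only a similarly small error, provided its NHE value is appropriate for aqueous salt solution.

Then I consider the stand-ins themselves. A model complex lacks the protein surface, which could offset the ruthenium potential by some tens of millivolts. Labelling also adds positive charge and, if it is at His83, removes one titrating group that influences the copper. That site is well separated from the metal, though, and the important His35 titration remains, so I expect a small correction. The model should carry the same imidazole-type ligands as the label, so that any deprotonation of the Ru(III) form at high pH is represented. None of these effects is likely to approach the hundreds of millivolts needed to put the reaction in a different Marcus regime.

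I therefore expect your calculated driving forces to be close to the true ones, around 0.7 eV and probably within a few tens of millivolts, with much of the error being a common offset. The pH trend should be more reliable than the absolute values, with the alkaline end least certain. The copper potential moves by only roughly 60 mV, so expect a short stretch near the top of the Marcus curve.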